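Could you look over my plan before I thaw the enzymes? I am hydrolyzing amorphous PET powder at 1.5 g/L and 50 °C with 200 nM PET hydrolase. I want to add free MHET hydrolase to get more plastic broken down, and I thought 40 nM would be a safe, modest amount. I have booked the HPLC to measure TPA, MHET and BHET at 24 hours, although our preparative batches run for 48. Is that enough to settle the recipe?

Choose the dose at 48 hours, from a time course covering several doses. Even 40 nM is not automatically harmless. The helper can impede your PET hydrolase straight away, while the reward for removing MHET arrives only when enough would have collected to inhibit it. Your booked measurement could rank every mixture below the control and miss a middle dose that wins a day later.

Keep your 200 nM hydrolase and set up replicates with 0, 33, 67, 100 and 200 nM helper. Quench aliquots at 12, 24, 36 and 48 hours, and carry on if the mixtures are still catching up.

For each, work out conversion = 192.2 g/mol × (TPA + MHET + BHET, in mol/L) ÷ 1.5 g/L. Divide by the no-helper result from the same hour. A quotient under one means the helper is costing you breakdown, even if the MHET peak has vanished.

Take the highest 48-hour conversion. Experience varies between laboratories, so repeat the series separately to see that the pattern holds for your enzymes.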